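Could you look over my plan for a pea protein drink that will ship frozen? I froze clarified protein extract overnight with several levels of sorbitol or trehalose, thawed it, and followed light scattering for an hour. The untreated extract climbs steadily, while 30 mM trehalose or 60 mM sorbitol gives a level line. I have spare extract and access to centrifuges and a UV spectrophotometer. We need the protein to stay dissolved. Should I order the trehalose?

Hold the order until you know how much protein remains dissolved. Your recording began after the freezing damage, and the largest particles dominate scattering. If those clumps simply stop growing, the line is level even when almost all the protein is insoluble.

Freeze a fresh series of each additive, from well below 1 mM to a few hundred millimolar, including an untreated sample. Thaw and centrifuge them alongside never-frozen extract. Use an ultracentrifuge if possible, since a benchtop spin may remove less. Calculate the precipitated fraction as 1 − A/A₀, where A is the protein absorbance of the thawed supernatant and A₀ is that of the never-frozen control. Choose the additive and dose that bring this to zero. Sorbitol could win despite looking weaker by scattering.

If your instrument reports radii, inspect the first reading. A stationary population near a micron means clumps had already formed. Also compare the soluble protein with fresh extract by sedimentation velocity, since it may contain small associates. Repeat the series in the finished drink, because the dose may not transfer.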